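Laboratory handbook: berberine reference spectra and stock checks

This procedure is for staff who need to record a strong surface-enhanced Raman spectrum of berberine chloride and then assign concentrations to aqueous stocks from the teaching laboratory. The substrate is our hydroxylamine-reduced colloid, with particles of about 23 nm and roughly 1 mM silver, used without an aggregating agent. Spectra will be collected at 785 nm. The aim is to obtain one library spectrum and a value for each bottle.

Use about 1 µM final berberine for the library spectrum. The signal is weaker at 0.5 and 5 µM and lies on a low plateau from 10 to 100 µM, so a generous dose gives a poorer result. The reason remains unsettled.

1. Reserve one colloid batch and keep the time from mixing to measurement equal. Over a day, the signal fades by different amounts at different concentrations, which would distort comparisons.

2. Mix one volume of 20 µM berberine chloride with nineteen volumes of colloid and measure immediately. This gives the recommended 1 µM.

3. Scan final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM before adopting that dose for the batch. These levels reveal the peak. Expect no signal at 0.1 µM with this setup, and do not treat its absence as a fault.

4. Compare band areas over 1242–1308 cm⁻¹ and keep the strongest spectrum. Let this signal decide the dose. A monolayer estimate can miss the peak, and the extinction band near 700 nm is not an established guide: it is distinct at 10 µM but not at 100 µM, although their Raman signals are similar.

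5. Make closely spaced dilutions from every bottle, and add each to fresh colloid at the same one-to-nineteen ratio. Never omit this step, because one intensity can belong to either side of the peak. A single large dilution can cross the peak and still resemble an ordinary fall.

6. If signal decreases steadily from the first step, run standards in that range. Multiply the calibrated concentration by twenty and by the preliminary dilution factor to obtain the bottle's concentration.

7. If signal increases or stays flat, extend the series and map the curve, because the stock may be above the peak. Keep the colloid, and label the bottle only once its dilutions reach a steadily falling range that you can calibrate.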